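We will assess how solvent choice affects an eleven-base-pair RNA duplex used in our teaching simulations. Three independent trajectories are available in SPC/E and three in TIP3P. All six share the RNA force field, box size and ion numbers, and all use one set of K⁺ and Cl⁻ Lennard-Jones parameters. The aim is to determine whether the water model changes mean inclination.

A hasty report could mistake scatter between runs for a solvent effect, or wrongly blame the ion parameters. Those become suspects when each water brings its own set, since the K⁺ matched to SPC/E binds phosphates and the major groove more and can raise inclination. Our runs share one set, so there is nothing to swap.

We will therefore compare directly. We will average inclination over the central seven pairs in each trajectory and subtract the TIP3P mean from the SPC/E mean. A difference clearly exceeding replicate spread will be attributed to the water model.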